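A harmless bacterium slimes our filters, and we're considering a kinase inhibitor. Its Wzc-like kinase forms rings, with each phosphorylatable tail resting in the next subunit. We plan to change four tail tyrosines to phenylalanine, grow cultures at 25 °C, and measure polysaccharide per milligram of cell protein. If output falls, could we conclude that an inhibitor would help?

Simply having fewer cells won't fool you, since you normalise to protein. But you're altering a part with two jobs, and whichever job you meant to remove will get the blame for both. Shuffling a simulated neural network's connections similarly erases learned wiring but probably also destabilises firing, making the wiring look indispensable.

Your tyrosines accept phosphate, and their hydroxyls probably also secure the ring. Phenylalanine can break that contact just as phosphate does. A fall could therefore imitate phosphorylation, and an inhibitor might give you more slime. This reversal is known from only one organism.

Establish your direction with the tail intact. Change the kinase's Walker A lysine to alanine, delete its phosphatase in a second strain, and combine both in a third, which should match the first. Pursue the inhibitor if the inactive kinase, at normal abundance, makes less polymer and the phosphatase deletion makes more.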